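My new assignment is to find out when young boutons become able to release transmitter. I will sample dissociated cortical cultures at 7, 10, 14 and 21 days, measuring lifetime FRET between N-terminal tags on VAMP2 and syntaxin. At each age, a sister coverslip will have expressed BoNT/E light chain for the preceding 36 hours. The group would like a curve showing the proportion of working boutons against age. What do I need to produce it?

The obvious approach is to zero on the silenced coverslip and score every hotspot above it as a working bouton. Both steps fail. In dissociated cortical neurons, BoNT/E removes shaft FRET but leaves boutons at about 12–16% bound, nearly half the usual value. My zero would contain real binding, and hotspots plainly can exist where release is impossible. I should not assume that the remainder is the same size at every age, either.

Here is how I will do it instead.

1. At every age, I will prepare a donor-only coverslip beside the untreated and treated ones. Its boutons will define no binding for that session.

2. I will select boutons by shape or an independent marker, and compare cells with similar, near-native acceptor expression. All decays will go through one fitting procedure.

3. I will verify that treated shafts come down to the donor-only reading, and troubleshoot cleavage if they do not. Where young untreated shafts are already low, I will stain for loss of SNAP-25 instead.

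4. I will calculate total binding as untreated boutons minus donor-only boutons.

5. I will calculate treated boutons minus donor-only boutons and plot any clear excess as toxin-resistant FRET. At ages with no excess, I will record that none was detected. Even convincing loss of SNAP-25 staining would not make that excess binary, since a protected three-SNARE complex or one holding a cut fragment could give the same signal.

6. I will test release directly in untreated cells, using stimulus-evoked uptake and loss of an FM dye after the lifetime images are collected, so that the dye cannot contaminate the decays.

The group will get two plots. Binding against age will be referenced to donor-only boutons, and the proportion of working boutons will come from the dye assay.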